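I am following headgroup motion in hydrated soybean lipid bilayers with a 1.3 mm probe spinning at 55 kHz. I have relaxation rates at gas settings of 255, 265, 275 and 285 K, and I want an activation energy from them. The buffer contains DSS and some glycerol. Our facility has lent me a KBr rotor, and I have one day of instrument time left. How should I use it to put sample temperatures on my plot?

Above all, measure a proton thermometer alongside both KBr thermometers, the ⁷⁹Br T1 and shift. Near room temperature, the two KBr readings can differ by about 10 K, and T1 can overstate a span by half even while matching your settings. That would take roughly a third off your activation energy.

1. Reproduce your four settings at 55 kHz with the original gas flows, letting each equilibrate.

2. Record the bromine shift in ppm and calculate T = T_ref − (δ − δ_ref)/0.025. Take the reference at a known temperature under slow spinning, and correct for field drift. Use kelvin throughout.

3. Measure T1 in seconds and solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶. A 2% error costs about 4 K here, and friction may carry you beyond the calibrated range of roughly 20–296 K.

4. If you can distinguish water from glycerol's hydroxyl signals, reference it to DSS and use T ≈ 96.9(7.83 − δ). Otherwise, run neat methanol in a sealed rotor and use T = 409.0 − 36.54Δ − 21.85Δ², where Δ is the hydroxyl–methyl separation in ppm. This holds from about 180 to 330 K.

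5. Compare absolute readings first and spans second. Adopt the proton scale if another method supports its span within 1–2 K, and never average in an outlier. The gas settings cannot supply that support, because the sample's offset from them can vary.

6. Report your chosen thermometer and the discrepancies. If no pair agrees, fit the activation energy on each scale and quote the range.

Experience differs between laboratories, so let these measurements show whether your probe has the problem. Remember also that separate standards miss radiofrequency heating in your wet lipids.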